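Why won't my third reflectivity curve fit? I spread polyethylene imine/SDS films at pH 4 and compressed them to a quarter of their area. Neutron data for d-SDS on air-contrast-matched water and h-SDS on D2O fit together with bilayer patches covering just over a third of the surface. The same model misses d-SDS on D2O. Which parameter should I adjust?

Most people would adjust the bound polymer, but first test whether that film has detectable patches. Coverage like yours can drop below detection with d-SDS on D2O, even when two other contrasts agree.

Keep the chains, heads, bound polymer and all thicknesses shared. Simulate that curve without the bilayer and its underlying polymer, which supplies most of the patch signal. Then fit both volume fractions per contrast, allowing zero, and retain this only if it clearly beats full sharing. Report zero as "no extended structures resolved", and check with repeat films and ellipsometry.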